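Solids chosen merely to carry a sample often bind other things, because numerous weak contacts can together hold as firmly as one specific site.

When DNA-coated beads are used to fish a regulatory protein from an extract, they also bring up a crowd of irrelevant proteins. Even control beads with a mutated sequence take some of the true factor, so presence on a bead says little about recognition.

Similarly, certain nitrocellulose membranes, used to collect RNA crosslinked to protein, also hold RNA that has no such link. The reason is unknown, but the effect is to make more RNA look protein-bound than really is.

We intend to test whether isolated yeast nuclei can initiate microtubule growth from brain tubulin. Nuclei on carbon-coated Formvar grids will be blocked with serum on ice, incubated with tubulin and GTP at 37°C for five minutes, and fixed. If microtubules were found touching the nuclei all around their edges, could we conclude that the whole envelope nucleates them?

This reading credits the specimen with everything retained near it, when the carrier may be retaining material independently. The grid film stands where the beads and membrane stood. Microtubules formed in solution could settle on it beside nuclei, suggesting an activity that the envelope lacks.

Plain Formvar blocked only on ice can stay adhesive for microtubules at 37°C. For a carbon-coated film this is a suspicion, which needs its own test. Add a 15-minute block at 37°C, in 10% goat serum with protease inhibitors, ahead of the tubulin. Count microtubules on empty grids given no block, the cold block or both, and proceed if the first shows polymers and the last almost none. Even then, contacts exceeding those on matched latex beads would support only association, since capture and nucleation can look alike.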